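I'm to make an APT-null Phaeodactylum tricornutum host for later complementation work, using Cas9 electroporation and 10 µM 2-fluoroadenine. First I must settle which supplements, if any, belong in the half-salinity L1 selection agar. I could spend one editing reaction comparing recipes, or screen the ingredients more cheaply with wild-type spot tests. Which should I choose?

The cheap route substitutes the cells I want to eliminate for those I want to keep. Whenever two populations differ in the very pathway under selection, an ingredient's effect on one is an unreliable guide to its effect on the other.

Spot tests would make me reject adenine, which inhibits wild type. The pathway would seem to agree, since my knockouts lack its salvage enzyme. I'd end up with fewer candidate hosts and never know it.

I'll spend the reaction. Adenine at 5 µg/ml substantially improves knockout recovery on 10 µM 2-fluoroadenine without undermining selection, though no one knows how. That will be my default recipe. After two days' rest, half the cells go onto it and half onto drug alone, with guide-free controls on each. Confirmed knockouts per cell plated should show how much the adenine gains me.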